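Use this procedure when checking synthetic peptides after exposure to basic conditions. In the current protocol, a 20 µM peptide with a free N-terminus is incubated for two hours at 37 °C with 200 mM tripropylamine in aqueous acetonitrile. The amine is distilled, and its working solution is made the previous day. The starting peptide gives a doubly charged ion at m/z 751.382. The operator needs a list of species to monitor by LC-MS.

The tripropylamine has stood wet overnight, which matters because it can carry propionaldehyde despite distillation, and aqueous storage may increase the amount. Monitoring only the parent would miss the resulting Schiff base.

1. Multiply the amine concentration by its aldehyde fraction to judge exposure. A rough, indirect figure of 0.05–0.07% gives 100–140 µM, exceeding the peptide concentration. This indicates risk but does not predict yield, which is uncertain at this dilution and may be small.

2. Monitor both m/z 751.382 and 771.398, because the adduct adds 40.031 Da across two charges.

3. Fragment the heavier ion to locate the addition. N-terminal attachment moves the b ions and leaves the y ions in place.

4. For subsequent runs, include 14–18 mM n-propylamine in the amine solution, and allow 20 minutes at room temperature before peptide addition. The primary amine scavenges the aldehyde. Consider another base if amine-reactive labeling follows, since n-propylamine would compete.

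5. Run amine-free, untreated and pretreated samples together. Finding the adduct only in the untreated sample confirms both its source and the remedy.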